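Brighter wells can be misread as growth when hormone-deprived prostate cancer monolayers receive anti-androgens. The viability dye resazurin fluoresces more, although cell number is flat or falling, probably because each treated cell converts more of it.

A fainter band can mislead too. Blocking the proteasome with MG132 should preserve an introduced protein that it normally destroys, but prolonged high doses can deplete the protein's messenger RNA, for unknown reasons. Both treatments disturb the making of the signal.

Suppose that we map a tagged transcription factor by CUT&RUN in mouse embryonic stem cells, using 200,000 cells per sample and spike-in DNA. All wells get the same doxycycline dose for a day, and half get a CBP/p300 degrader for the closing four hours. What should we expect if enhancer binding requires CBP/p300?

This signal also depends on something made by drug-treated cells, so production and the process of interest may shift together. Factor abundance is the counterpart of dye conversion or RNA supply.

In one thymic epithelial line, even brief CBP/p300 degradation can raise doxycycline-inducible expression, which could conceal lost binding in ChIP. For stem cells and CUT&RUN this is only a suspicion. Expect a fall, but one that extra protein might shrink or erase, falsely suggesting independence. Spike-in DNA cannot correct that.

1. Quantify nuclear tagged factor in both arms by immunoblot, on the intended schedule.
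2. If levels agree, keep the common dose. Otherwise, titrate doxycycline separately in the degrader arm until it matches the control.
3. Map binding at those doses, confirming matched abundance and CBP/p300 depletion in the same batch.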